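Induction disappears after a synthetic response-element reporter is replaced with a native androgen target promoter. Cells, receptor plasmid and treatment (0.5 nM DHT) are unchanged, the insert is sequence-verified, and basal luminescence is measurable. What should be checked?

Most likely 0.5 nM DHT is too little. Although DHT binds AR tightly, a native promoter such as PSA can be almost silent at 1 nM, where tandem synthetic elements respond well, yet strongly induced at 10 nM. This doesn't hold in every system, so check in this order:

1. Run vehicle and 0.1 to 100 nM DHT, including 2, 3, 5 and 10 nM, for 24 hours with the synthetic reporter alongside. If induction returns, use the lowest saturating dose, which may be 10 nM or more.
2. Confirm that the fragment includes the AR-binding enhancer. PSA, for example, needs its enhancer about 4 kb upstream for strong induction. Add any missing region, guided by published AR ChIP-seq.
3. Compare basal signal with promoterless vector, since measurable light may only be backbone activity.
4. Test the construct in LNCaP cells. Induction there suggests your cells lack cooperating factors such as FOXA1.

If it stays flat, measure the endogenous transcript by qPCR in a responsive line.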